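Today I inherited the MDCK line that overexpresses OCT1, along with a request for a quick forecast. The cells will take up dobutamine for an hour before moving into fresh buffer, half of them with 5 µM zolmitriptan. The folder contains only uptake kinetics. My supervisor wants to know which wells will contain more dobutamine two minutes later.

I will tentatively pick the zolmitriptan wells. Assuming that a second substrate speeds exchange could give me the wrong direction, because its relative sumatriptan can slow dobutamine exit enough to double retention within two minutes, well below its uptake Km. Low outside occupancy and absent uptake inhibition tell me little about the inner face.

I am extrapolating between drugs, so this pair could also stimulate efflux or do nothing. I will measure remaining dobutamine at 0, 0.5, 2, 5 and 10 minutes, divide treated by buffer values, and repeat in empty-vector cells.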